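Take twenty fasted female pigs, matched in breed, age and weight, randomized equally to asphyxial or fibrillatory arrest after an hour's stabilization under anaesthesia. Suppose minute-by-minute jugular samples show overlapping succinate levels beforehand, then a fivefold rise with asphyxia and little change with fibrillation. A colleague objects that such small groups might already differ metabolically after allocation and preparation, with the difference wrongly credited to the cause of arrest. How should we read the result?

Random allocation ensures that whatever metabolic differences the pigs bring with them fall into the two groups by chance alone. Matching and fasting make those differences smaller to begin with, and a shared hour of stabilization lets the effects of handling and induction settle. Serial sampling then allows us to compare each animal with its own starting value.

With ten pigs per group, some chance imbalance will remain, so we should ask what it would take to produce this result. One group might have started with more succinate, but we measured that after preparation, and the levels overlapped. Alternatively, there might be a hidden trait that leaves resting succinate unchanged yet causes a fivefold surge during any arrest. That trait would have to be common among these closely matched animals and to have landed almost entirely in one group. As a rough guide, if ten of the twenty carried it, the chance of nine or more falling in the same group would be about one in a thousand. The objection is too remote to change our reading.

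The physiology also fits. During asphyxia, the heart keeps pumping for several minutes while oxygen runs out. Succinate accumulates in hypoxic tissues as its oxidation stalls, and the continuing circulation carries it to the sampling site. In fibrillation, flow stops abruptly in a previously well-oxygenated animal, so there is no preceding hypoxic period and little washout of whatever the tissues subsequently make.

We therefore attribute the difference to the type of arrest: asphyxia produces a large rise in jugular succinate over the sampled period, and fibrillation does not. We would report each pig's change from baseline and the difference between the groups' time courses, with confidence intervals.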